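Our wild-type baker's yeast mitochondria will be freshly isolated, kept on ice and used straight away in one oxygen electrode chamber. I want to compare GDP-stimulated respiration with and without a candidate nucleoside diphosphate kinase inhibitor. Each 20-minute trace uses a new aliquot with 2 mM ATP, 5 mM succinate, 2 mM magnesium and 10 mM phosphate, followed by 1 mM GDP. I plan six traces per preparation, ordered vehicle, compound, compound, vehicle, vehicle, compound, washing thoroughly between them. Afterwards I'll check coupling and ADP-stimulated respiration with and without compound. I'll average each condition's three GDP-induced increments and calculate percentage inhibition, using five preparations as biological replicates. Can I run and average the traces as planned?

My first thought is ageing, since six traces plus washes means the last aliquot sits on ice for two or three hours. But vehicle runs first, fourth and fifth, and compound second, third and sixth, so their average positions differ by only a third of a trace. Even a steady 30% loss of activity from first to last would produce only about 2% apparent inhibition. That only covers gradual change, however. You start straight after isolation and always with vehicle, so I need to know whether the very first aliquot is interchangeable with the other five. It supplies a third of your control readings and has no counterpart under compound.

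The design exposes that weakness, but the direction and size of any difference are experimental findings that no calculation would supply. With fresh yeast mitochondria, 1 mM GDP can more than double respiration on the first run, yet raise it by only about a quarter on subsequent runs, where it stays for hours. This has not been widely tested, and its mechanism is unknown. Folding one such reading into three controls would make an inactive compound appear to remove over half the response. Randomizing within a preparation would merely change which condition received it.

The plan therefore needs a lead-in. Run GDP without compound first and report that result on its own. Then repeat vehicle until successive increments agree within your normal scatter, which costs a couple of traces and shows how your strain behaves. Run your six traces from there, add a last vehicle to verify stability, and average only the settled responses.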